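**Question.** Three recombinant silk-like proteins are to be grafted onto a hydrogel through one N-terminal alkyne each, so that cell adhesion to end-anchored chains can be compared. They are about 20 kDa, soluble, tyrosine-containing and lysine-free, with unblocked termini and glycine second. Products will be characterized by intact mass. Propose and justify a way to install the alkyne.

**Model answer.** Position matters here, but the measurement only counts additions. When a reagent finds a secondary target, its product can impersonate the desired one, much as a cysteine-directed dye, left long enough with a protein whose cysteine is blocked, can label amines and still yield a responsive probe. Misplaced alkynes would make side-anchored silk count as end-anchored, confounding the adhesion comparison.

I would start with 2-pyridinecarboxaldehydes without committing to one, since selectivity and stability differ between protein–reagent pairs. They can form lasting non-terminal adducts even on a lysine-free protein, though for silk this is only a suspicion. A single addition thus leaves the site open. I would screen two, alongside a triazolecarbaldehyde, on every protein and dialyze for 24 hours. Where multiple additions persisted, I would map the single adduct by tandem mass spectrometry, finally selecting for the most terminal alkyne retained at grafting.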